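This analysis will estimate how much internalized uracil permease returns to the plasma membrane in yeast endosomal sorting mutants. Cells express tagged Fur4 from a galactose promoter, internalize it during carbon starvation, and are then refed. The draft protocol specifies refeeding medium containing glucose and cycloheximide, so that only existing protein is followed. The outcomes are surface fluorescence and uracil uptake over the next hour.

The cycloheximide in the refeeding medium would erase the outcome, since it leaves Fur4 recycling undetectable even in vps37Δ, which otherwise recycles efficiently. We will instead limit synthesis by repressing the promoter with glucose for 20 minutes before starvation. The primary estimate, 100 × uptake / pre-starvation uptake, will come from cells refed glucose alone, with vps37Δ as the positive control. A parallel portion will receive 0.1 mg/ml cycloheximide solely to test the block in each strain, because the evidence for it comes from one mutant.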